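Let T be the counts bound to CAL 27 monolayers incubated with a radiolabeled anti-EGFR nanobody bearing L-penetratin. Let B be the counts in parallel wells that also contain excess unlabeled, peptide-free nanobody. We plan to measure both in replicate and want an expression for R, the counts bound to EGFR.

L-penetratin is the complication: this conjugate is partly blockable even on nominally receptor-negative HEK293 cells. We must therefore allow for displaceable background, D, alongside undisplaceable background, U.

Then T = R + D + U. Blocking a fraction f of receptor binding leaves B = (1 − f)R + U. Hence T − B = fR + D, which can lie above or below R.

Measure the matching difference, D′, on verified receptor-free cells. If it exceeds scatter, first try R ≈ (T − B) − D′. This unvalidated expression requires D′ = D and complete competition. Report it as an estimate alongside T − B.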